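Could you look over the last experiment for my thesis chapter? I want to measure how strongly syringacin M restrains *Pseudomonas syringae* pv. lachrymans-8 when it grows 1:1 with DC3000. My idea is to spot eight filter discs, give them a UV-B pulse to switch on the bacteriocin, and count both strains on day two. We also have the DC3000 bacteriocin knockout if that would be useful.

Replace the pulse with drying and regrowth. UV-B can leave this competition invisible, while drying and regrowth brings it out.

Prepare wild-type and knockout mixtures. At 16 hours, move the discs off their agar into a closed jar above saturated MgCl₂ for four hours at room temperature, reserving undried controls. Finish all discs on fresh plates at 28°C, counting at hour 48.

The jar will kill many cells regardless of bacteriocin, so the knockout is essential. Confirm that it recovers like wild type, then report the difference in lachrymans-8 counts between mixtures for each treatment.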